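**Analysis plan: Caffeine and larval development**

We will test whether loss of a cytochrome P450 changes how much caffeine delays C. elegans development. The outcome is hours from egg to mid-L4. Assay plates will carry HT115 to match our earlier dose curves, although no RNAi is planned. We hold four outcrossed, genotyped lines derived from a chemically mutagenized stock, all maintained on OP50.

Line eligibility will be decided before caffeine effects are estimated. Background mutations can be nearly silent on OP50 yet severely delay growth on HT115, as the copper-importer mutation in RB2355 does. Their prevalence is unknown, and genotyping our allele would miss them.

We will time each line, wild type and an independent CRISPR null on both foods without caffeine, allowing at least five days. Cultures will begin as bleached eggs, since even 1% OP50 can conceal the defect. Only lines matching the independent null on pure HT115 will be analyzed. If none qualifies, we will use that null.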